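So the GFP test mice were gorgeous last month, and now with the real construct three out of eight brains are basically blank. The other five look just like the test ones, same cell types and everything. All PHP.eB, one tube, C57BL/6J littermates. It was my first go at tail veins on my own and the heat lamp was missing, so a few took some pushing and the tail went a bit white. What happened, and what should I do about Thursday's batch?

Those three almost certainly got their dose into the tail tissue. Resistance and blanching mean the needle was outside the vein, and five good brains from the same tube show that the construct works.

Check whether the blanks match the difficult injections. If you saved liver, vector genome qPCR should show much lower copies in those mice.

For Thursday:

1. Practice with saline beforehand, ideally with someone experienced watching.
2. Warm the mice in a box at about 37°C for 5 to 10 minutes, or dip the tail in 40°C water for 30 to 60 seconds.
3. Load about 100 µl in a 29 to 31 gauge insulin syringe. Enter a lateral vein bevel up and nearly parallel, starting distally to leave room for another try.
4. Push a little first. It should flow effortlessly and clear the vein. If it resists or the surrounding skin whitens, stop and move closer to the body or switch veins.
5. Score each injection at the time, and decide beforehand to exclude misses. Allow spare virus and a couple of extra mice.

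If practice is still unreliable, retro-orbital injection under isoflurane works well for PHP.eB and is easier to learn, provided your protocol covers it and someone trains you. Otherwise, borrow a practiced colleague for the morning.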